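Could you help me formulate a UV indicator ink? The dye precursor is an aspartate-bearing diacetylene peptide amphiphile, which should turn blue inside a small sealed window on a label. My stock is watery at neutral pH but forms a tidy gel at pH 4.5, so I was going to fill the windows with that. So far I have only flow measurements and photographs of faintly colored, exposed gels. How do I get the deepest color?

The blue color comes from a polymer that forms only when neighboring diacetylenes are suitably oriented, and a firm gel does not guarantee that orientation. Neutralizing your aspartates may be costing you color, probably by changing how the tails pack. The watery stock may already contain fibers that react well.

Make pH 7 your first candidate, with pH 5, pH 9 and your present formulation beside it. Use about 5 mM amphiphile in water with no added salt, keeping sample depth and lamp distance constant. Take an unexposed spectrum of each to allow for cloudiness, then follow exposures from 30 seconds to an hour.

Rank the inks by the gain in absorbance integrated over 400 to 700 nm. Use the ratio of absorbance at 640 nm to that at 530 nm to judge blueness. Both are relative measures. Then try smaller pH steps around the winner. If it is runny, let the sealed window hold it.

Neutral pH is only a thinly supported starting guess for your molecule, so recheck in the finished ink under the intended light source.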